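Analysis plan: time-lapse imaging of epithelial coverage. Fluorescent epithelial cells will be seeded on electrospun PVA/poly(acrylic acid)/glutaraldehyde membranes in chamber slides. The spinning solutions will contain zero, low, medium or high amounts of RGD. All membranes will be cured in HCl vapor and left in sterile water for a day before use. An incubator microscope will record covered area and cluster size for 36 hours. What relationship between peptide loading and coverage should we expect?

The RGD is only blended into the fibers, and it spends a day in water before meeting a cell. Over that time it leaches out, although the fibers keep their appearance. As drafted, the design should give clumping or detachment even on peptide membranes, and nominal loading will not represent what the cells encounter. A weak dose response would therefore say little about RGD, and a higher top dose would not repair it.

We will amend preparation so that cured membranes go first into 1 M NaOH for 12 hours at room temperature, followed by medium washes until the pH remains normal. This retains the peptide, though the mechanism is unknown. We then expect better adhesion and smaller clusters, without necessarily reaching fibronectin-like spreading.

Because still images can count loosely resting cells as attached, companion wells will be shaken at 50 rpm for 10 minutes, three hours after seeding. These will cover plain and RGD membranes after each soak, washed to equal pH. Coverage will be modeled against loading once the NaOH-treated RGD group holds more cells than both its plain and its water-soaked counterparts.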